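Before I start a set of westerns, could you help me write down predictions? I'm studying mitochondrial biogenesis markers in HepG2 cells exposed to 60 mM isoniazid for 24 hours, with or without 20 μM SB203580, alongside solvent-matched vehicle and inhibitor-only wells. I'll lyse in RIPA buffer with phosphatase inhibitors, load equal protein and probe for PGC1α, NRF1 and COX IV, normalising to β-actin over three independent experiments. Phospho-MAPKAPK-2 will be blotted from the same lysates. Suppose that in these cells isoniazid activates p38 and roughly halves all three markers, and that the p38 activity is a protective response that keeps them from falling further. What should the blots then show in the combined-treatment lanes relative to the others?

The three marker bands report protein abundance relative to β-actin in the cells harvested, whereas phospho-MAPKAPK-2 reports p38 activity. The latter is the appropriate check, because SB203580 blocks the kinase's catalytic activity and need not reduce phosphorylation of p38 itself. If p38 offered no protection, the inhibitor would suppress phospho-MAPKAPK-2 but lower the markers proportionally no more than it does alone.

At 20 μM, SB203580 can also inhibit other kinases, including RIPK2 and CK1. To reverse the prediction, such effects would have to raise the markers enough to outweigh the lost protection, and there is no particular reason to expect that. The inhibitor-only lanes will expose any general effect on the markers. An off-target action appearing only under isoniazid stress remains possible, so a structurally different p38 inhibitor would strengthen the eventual attribution, but this does not alter the expected direction.

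Isoniazid at 60 mM is also a substantial chemical and osmotic stress, and removing a protective pathway may increase cell death. Equal loading corrects for simple cell loss, so distortion would require extensive protein degradation or a markedly different surviving population. Obvious detachment or weakened actin at equal protein would flag this. Bands at half their control intensity should otherwise leave room to measure a further decline.

The combined-treatment lanes should therefore show the weakest PGC1α, NRF1 and COX IV bands. With vehicle set to 1, isoniazid alone should give about 0.5 and the combination less, perhaps 0.2–0.4 as a rough illustration. COX IV may show the smallest additional fall because it turns over relatively slowly. Inhibitor alone should stay near 1, or slightly below if basal p38 supports expression, and the inhibitor should cause a larger proportional drop with isoniazid than without it. Phospho-MAPKAPK-2 should rise with isoniazid and fall to baseline or below in both inhibitor conditions.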